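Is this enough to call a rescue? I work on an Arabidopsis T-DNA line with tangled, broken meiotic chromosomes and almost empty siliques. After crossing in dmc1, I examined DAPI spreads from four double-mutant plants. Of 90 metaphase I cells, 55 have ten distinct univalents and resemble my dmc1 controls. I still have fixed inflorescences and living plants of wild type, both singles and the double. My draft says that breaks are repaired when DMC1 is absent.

That draft could be counting broken chromosomes as repaired. Sisters are still joined in those 55 cells, and cohesion probably keeps damaged pieces in position, although this has not been tested directly.

Let anaphase II to early telophase II decide. Find about 50 such cells or more per genotype across several plants, keeping metaphase II apart. Record fragments, bridges and severity, then calculate the fragmented fraction for each plant and stage. Compare the double with both singles, using plants as replicates. An increase from meiosis I that exceeds the increase in dmc1 points to damage you could not see earlier. Whole chromosomes distributed unevenly do not count as fragments.

Also count seeds per silique. True rescue should lift your line towards the modest yield of dmc1.

Keep your sentence if late fragmentation is near the dmc1 level and you can show that breaks form. If nearly every late cell is damaged, say that dmc1 softens the phenotype while repair remains defective, even though some breaks may have been mended.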